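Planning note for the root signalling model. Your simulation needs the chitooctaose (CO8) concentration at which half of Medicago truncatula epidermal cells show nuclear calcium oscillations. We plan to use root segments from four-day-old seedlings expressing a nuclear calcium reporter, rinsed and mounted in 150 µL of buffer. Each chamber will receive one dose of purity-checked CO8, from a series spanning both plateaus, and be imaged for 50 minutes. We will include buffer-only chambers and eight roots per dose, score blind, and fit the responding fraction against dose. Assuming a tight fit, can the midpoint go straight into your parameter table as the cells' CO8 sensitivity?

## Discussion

The model needs the concentration that the cells experience, whereas the fit uses the concentration added. I need to decide whether those remain close for 50 minutes.

Much of the design is reassuring. One dose per chamber avoids desensitisation from earlier doses, buffer controls reveal spontaneous oscillations, and blind scoring limits bias. Covering both plateaus constrains the curve, and eight roots should be adequate if roots are treated as the replicates. The purity check excludes shorter oligomers in the starting material, but it cannot exclude their formation in the chamber.

That matters because roots secrete chitinases, and CO8 is a good substrate. Here it sits in only 150 µL with living, cut tissue. Rinsing removes accumulated enzyme, but leaves wall-associated activity and continuing secretion. Low doses offer no protection, since below enzyme saturation the fraction lost per minute is roughly independent of concentration. Cleavage would both remove CO8 and generate shorter chains, including CO4 and CO5, which themselves trigger nuclear calcium oscillations in Medicago. The response could therefore reflect a changing mixture.

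Loss of ligand would tend to make the cells look less sensitive, while active fragments could sustain responses that get credited to CO8. I cannot assume that these effects cancel. Nor would a tight fit expose them, because reproducible degradation can yield a beautifully smooth curve. I am confident that the mechanism is plausible, but unsure how large its effect is in these chambers.

I would not enter the midpoint directly as the cells' CO8 sensitivity. I would record it as an apparent value for applied CO8 in this setup, then repeat doses around the midpoint under continuous perfusion with fresh solution. If the midpoint holds, I would use it with reasonable confidence. If it shifts, I would use the perfused estimate, as the better approximation to a maintained concentration of intact CO8.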